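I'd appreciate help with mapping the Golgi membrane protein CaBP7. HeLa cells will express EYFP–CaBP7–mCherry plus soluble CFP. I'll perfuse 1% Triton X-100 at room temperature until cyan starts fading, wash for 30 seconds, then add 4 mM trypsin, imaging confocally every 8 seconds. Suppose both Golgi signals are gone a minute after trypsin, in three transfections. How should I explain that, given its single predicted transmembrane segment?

I'm picturing what CaBP7 experiences once the Triton arrives. At 1%, the detergent is roughly 60 times above its critical micelle concentration, and it has no useful preference for the plasma membrane. By the time cyan fades, it is already entering the cell and dissolving the Golgi. CaBP7 finds itself in micelles or broken membrane, and the 30-second wash carries some away without restoring the barrier. When trypsin arrives, both ends of whatever remains are exposed.

It is tempting to read the double loss as two cytosolic termini, with the hydrophobic segment forming a hairpin or lying along the surface. But I would expect the same loss if mCherry had been luminal. Fading CFP only tells me that the plasma membrane opened. Could bleaching contribute? Eight or so frames should cost little at ordinary settings.

I would therefore explain the result as detergent extraction plus unrestricted digestion. It says nothing about topology and is fully compatible with one transmembrane segment. I'd repeat with digitonin, titrated from about 20 µM, including a no-trypsin run and a luminal Golgi marker that must stay protected. If the fusion spans the membrane with its N-terminus cytosolic, EYFP should then disappear while mCherry remains.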